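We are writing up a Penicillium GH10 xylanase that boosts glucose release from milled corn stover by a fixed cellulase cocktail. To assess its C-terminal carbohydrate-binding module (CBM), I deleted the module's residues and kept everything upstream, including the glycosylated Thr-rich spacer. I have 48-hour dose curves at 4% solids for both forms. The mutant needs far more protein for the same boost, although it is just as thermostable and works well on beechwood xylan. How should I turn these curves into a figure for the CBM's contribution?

Curves like yours arise from two changes made at once: the enzyme loses its CBM, and its glycosylated spacer becomes a free tail. That tail can be a liability on biomass despite good stability and xylan activity, and it may widen the dose gap as much as about fourfold. The cause is unproven and other groups' experience varies, so measure it for your enzyme.

The essential addition is a tail-free catalytic domain from the same host. Model the fold and terminate it a few residues downstream of the final helix, before the Thr-rich run. Clipping that helix may reduce stability, so confirm that all three proteins melt well above your hydrolysis temperature, and extend the new one if necessary.

Rerun the three side by side, varying molar loading at least a hundredfold. For several 48-hour glucose targets below the plateau, interpolate the required loading D and its uncertainty. Then split your current ratio:

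D(mutant)/D(full-length) = [D(tail-free)/D(full-length)] × [D(mutant)/D(tail-free)]

The first factor is the net contribution of the CBM with its spacer, and the second is the tail's effect. If the second is near one, your original comparison stands. If it is clearly larger, publish both and headline the first.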